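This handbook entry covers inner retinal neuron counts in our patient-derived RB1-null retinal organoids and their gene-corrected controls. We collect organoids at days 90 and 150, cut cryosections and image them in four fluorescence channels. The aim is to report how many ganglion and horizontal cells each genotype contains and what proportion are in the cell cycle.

1. Combine Hoechst, Ki67, either SNCG or PROX1, and a cone marker on every section. Dividing cone precursors carry both neuronal markers and can make a declining population appear to grow. Extra neuronal markers and adjacent sections cannot reliably expose them.

2. Validate the cone marker, because RXRγ also stains some healthy ganglion cells. If control neurons are lost, try CRX or OTX2 and confirm tumor labeling.

3. Classify individual cells in z-stacks, so that neighboring cytoplasm is not misassigned. Only lineage-positive cells lacking the cone marker qualify as candidate neurons. Treat apical SNCG cautiously, since ganglion cells are mostly basal.

4. Divide cone-positive, lineage-positive cells by all lineage-positive cells for each antibody and genotype. Lower values identify cleaner antibodies.

5. Report the proportion of candidates with Ki67, plus candidates per organoid, because tumor mass dilutes percentages.

6. Follow up cycling candidates with a VSX2 panel, since progenitors can express PROX1.

7. Compare with doublet-filtered single-cell RNA profiles when available, because this procedure has not been formally validated.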